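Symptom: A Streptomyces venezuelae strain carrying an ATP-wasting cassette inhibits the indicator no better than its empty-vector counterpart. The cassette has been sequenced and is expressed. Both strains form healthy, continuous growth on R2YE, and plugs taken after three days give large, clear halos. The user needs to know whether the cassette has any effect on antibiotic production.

Likely cause: High plating density may have activated the control, probably through nutrient exhaustion, concealing the cassette's contribution. Halos can look the same by 10⁵ spores per plate even though production differs.

Remedy: Repeat with about 10³ viable spores per plate (100 µL at 10⁴ per mL). If control halos remain large, use fewer spores or take plugs earlier.

Check: Results vary from lab to lab, so include 10⁴ and 10⁵ plates and see whether control activity rises with density. Before declaring the cassette ineffective, compare both strains' mycelium and agar extracts on one LC-MS instrument.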